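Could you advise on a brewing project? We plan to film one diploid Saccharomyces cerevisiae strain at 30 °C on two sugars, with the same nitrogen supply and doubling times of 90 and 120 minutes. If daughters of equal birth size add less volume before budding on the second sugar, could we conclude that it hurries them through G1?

Your treatment changes growth rate, which contributes to your readout independently of timing. A measure with a second contributor can favour a group for the wrong reason. In image alignment, a patch containing both bare glass and tissue can beat the correct patch, because that contrast alone earns similarity points.

Your first sugar has a comparable advantage. Log volume gain is specific growth rate times G1 duration, so expect about a quarter less on the second without any hurrying.

Across doubling times of 86–124 minutes, daughters born the same size spend nearly the same time in G1, and slower ones simply bud smaller. Time at least 100 daughters per sugar from birth to budding, and compare medians within ten shared birth-size bins. Claim earlier exit only if those minutes fall by more than they vary between replicates.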